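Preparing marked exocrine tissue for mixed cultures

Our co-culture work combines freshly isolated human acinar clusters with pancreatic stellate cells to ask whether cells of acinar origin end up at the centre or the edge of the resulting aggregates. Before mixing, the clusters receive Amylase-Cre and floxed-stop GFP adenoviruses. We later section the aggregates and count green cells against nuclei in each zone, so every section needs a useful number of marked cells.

Most people would infect at 37°C, but warmth shuts down the amylase promoter while the vectors are still being delivered.

1. Add each virus at 100 infectious units per cell in chilled, serum-free medium, because cold preserves acinar identity while allowing transduction.
2. Hold at 4°C overnight, because brief cold exposure is unreliable.
3. Wash before mixing, to remove free virus.
4. Culture with serum at 37°C for about five days, because expression requires warmth.
5. Include a warm-infected portion from the same donor, because the benefit in aggregates is unconfirmed.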